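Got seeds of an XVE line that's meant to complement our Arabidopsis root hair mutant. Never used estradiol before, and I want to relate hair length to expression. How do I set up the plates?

Pour your usual medium, such as half-strength MS with 1% sucrose and 1% agar, with 0, 1, 10, 30, 100, 1,000 and 5,000 nM β-estradiol. Make a 20 mM stock in DMSO, store aliquots dark at −20 °C, and add dilutions to medium cooled to 55 °C, keeping DMSO at 0.1% throughout. Use the plates fresh.

Grow seedlings vertically without estradiol for four days, then transfer about fifteen per dose, alongside wild type and the untransformed mutant. Mark each root tip at transfer, because hairs that have already matured won't be rescued.

After 48 hours, measure fully grown hairs on the new growth, then harvest those roots for RT-qPCR, with three replicate plates per dose. Plot length against measured transcript, and add doses next time where the response is steepest.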